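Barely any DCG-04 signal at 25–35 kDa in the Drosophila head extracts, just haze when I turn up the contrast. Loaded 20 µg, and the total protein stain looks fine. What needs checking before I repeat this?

My first suspect is the labelling conditions, since cathepsins need an acidic, reducing buffer and heads are not an especially rich source. Your protein stain shows loading, but says nothing about activity. I'd check these in order:

1. Check the buffer and inhibitors. Try 50 mM sodium acetate at pH 5.5, 5 mM MgCl2 and 0.1% Triton X-100, with 2 to 5 mM fresh DTT. Leave out inhibitor cocktails, which often contain E-64 or leupeptin.

2. Check the extraction. Grind fresh or snap-frozen heads on ice directly in that buffer, clear the extract and label it the same day. Neutral or alkaline lysis and repeated thawing can cost much of the activity.

3. Increase the input. Label at 1 to 2 mg/mL protein with 1 to 2 µM DCG-04 from a fresh aliquot for an hour at room temperature, then load 40 to 50 µg. More probe may just add haze.

4. Check the detection. Standard DCG-04 is biotinylated, so it needs a streptavidin blot. Block with 3 to 5% BSA, because milk contains biotin, and keep azide away from HRP. Endogenous biotinylated proteins at about 75 kDa and above should appear even without probe. If they're missing too, suspect transfer or detection.

5. If the haze depends on probe and survives E-64, try the free acid. Standard DCG-04 is an ethyl ester, whose nonspecific labelling can hide scarce proteases in detergent extracts. Just before use, hydrolyse 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, then dilute it 100-fold into buffered extract. Fly enzymes may prefer either form, so compare both, with and without E-64.

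The quickest way to separate these is one small blot with head extract plus probe, the same after 30 minutes with 20 µM E-64, and a no-probe lane. Add about 100 ng of papain labelled alone, and the same amount spiked into extract before labelling. If papain alone fails while the endogenous bands show, suspect the probe or DTT. If only the spike fails, something in the extract is interfering. If both work, your heads probably contain little active enzyme.

In that case, label 0.5 to 1 mg of extract, remove free probe by desalting and enrich on streptavidin beads. Whole-fly extract is a useful comparison, as the gut is rich in cathepsins. Only count bands that E-64 removes.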